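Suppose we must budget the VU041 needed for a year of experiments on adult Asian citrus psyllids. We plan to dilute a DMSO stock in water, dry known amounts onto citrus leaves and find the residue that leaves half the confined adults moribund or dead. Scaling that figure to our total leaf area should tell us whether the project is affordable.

Let A be the leaf area and D the half-effective residue. The amount needed at that dose is M = AD, so anything that inflates D inflates the budget.

Assume, as a simple model, that insects receive an effective dose kd from residue d, with k depending on the vehicle, and that half respond when this reaches q. Then D = q/k and M = Aq/k. The assay measures only q/k, so it cannot distinguish a weak compound from a poor vehicle.

The proportional model is assumed, but the vehicle effect is established: 0.01% Tween-80 makes VU041 residues over a hundred times more potent against these adults. Omitting it would therefore inflate M over a hundredfold, if D could be measured at all.

So put 0.01% Tween-80 and 0.1% DMSO in every aqueous dose and control. Bracket 10 ng/cm², dry the leaves for 24 hours at 25 °C, and score intoxication and death separately at 24, 48 and 72 hours. At 10 ng/cm², expect half to be moribund or dead in about two days. Base the budget on D measured with Tween-80, stating the vehicle and scoring time.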